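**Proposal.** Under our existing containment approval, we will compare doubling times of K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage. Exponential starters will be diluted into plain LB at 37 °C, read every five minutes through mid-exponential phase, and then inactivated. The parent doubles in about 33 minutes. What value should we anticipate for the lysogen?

**Review.** Predicting one strain from another is risky when it carries something that can wake and kill it, because early agreement need not last. Indeed, this lysogen can end at only 10-30% of its parent's optical density in LB, probably because the prophage induces unprompted. This is not a rule for all Stx2a phages, but a yield claim here would need the entire curve and phage copies per chromosome.

To distort a result, though, the decline must fall within the measurements used. It begins after entry into stationary phase, whereas your cultures start from exponential cells and are finished by mid-exponential phase. They might well crash if kept, but that cannot change a slope already recorded.

Expect about 33 minutes for the lysogen too. Fit the logarithm of optical density against time, divide ln 2 by the natural-log slope, and compare the strains as planned.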